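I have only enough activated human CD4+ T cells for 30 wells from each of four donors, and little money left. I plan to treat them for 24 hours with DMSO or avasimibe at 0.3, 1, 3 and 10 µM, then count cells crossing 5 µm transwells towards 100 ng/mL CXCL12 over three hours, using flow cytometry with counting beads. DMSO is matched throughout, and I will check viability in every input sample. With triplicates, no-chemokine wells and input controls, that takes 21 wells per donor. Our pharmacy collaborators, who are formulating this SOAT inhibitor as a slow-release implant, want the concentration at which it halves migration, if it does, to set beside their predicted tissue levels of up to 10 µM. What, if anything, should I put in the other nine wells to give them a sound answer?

Avasimibe is very lipophilic, so the concentration you pipette is unlikely to be the concentration your cells experience. Over 24 hours, some will bind the protein in your medium, some will enter membranes and some may stick to the plate. If you then wash the cells into fresh migration buffer, it can start leaving them during the three hours you are measuring. An implant would keep supplying it.

The rest of the design looks sound to me. Matched DMSO covers the solvent, viability checks should expose outright killing, and counting against each treatment's input handles unequal cell numbers. Your doses already reach the highest predicted tissue level, so going higher adds little. Intermediate doses are tempting, but with four donors I would expect variation between people to swallow much of the extra precision. Nor do you need to prove that the effect runs through SOAT to say whether migration halves.

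What could really mislead your collaborators is setting your 10 µM beside theirs. Their figure may be total drug in tissue, much of it bound to protein and lipid, while yours is drug added to a medium that probably contains far less protein. The same number could mean severalfold different free concentrations. I am fairly confident that binding will matter, though I cannot tell you by how much, and that is something nine wells can test cheaply.

So I would run DMSO, 3 µM and 10 µM with albumin raised to the level they expect in fluid around the implant, giving each two transwells and one input well. Compare these with their own DMSO control, since albumin can itself alter migration. If inhibition holds, the comparison becomes more credible. If it fades, your main curve probably overstates potency in tissue. Keep each dose and albumin level the same through pretreatment and in both chambers, and ask pharmacy whether their prediction is free or total drug. Then report the halving concentration, or its absence up to 10 µM, as a nominal value in your stated medium, with the albumin result beside it.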